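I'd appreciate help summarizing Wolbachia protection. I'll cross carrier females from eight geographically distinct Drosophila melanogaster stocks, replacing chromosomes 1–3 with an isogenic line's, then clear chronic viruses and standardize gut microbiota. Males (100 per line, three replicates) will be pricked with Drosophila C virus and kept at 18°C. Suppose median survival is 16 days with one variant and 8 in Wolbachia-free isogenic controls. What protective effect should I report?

If I imagine this result proving wrong despite clean controls, I trace the error back to the crosses. Replacing chromosomes 1–3 leaves the maternal cytoplasm in place, so each Wolbachia variant arrives with its stock's mitochondria, while the control keeps its own. Clearing viruses and standardizing gut bacteria would not reveal that difference.

How much would the mitochondria have to do? To erase the conclusion, a naturally occurring haplotype would have to double survival after a lethal viral challenge. Mitochondrial variation can affect metabolism and lifespan, but haplotypes within D. melanogaster are closely related, and I would expect any effect here to be modest, perhaps a day or so as a rough guess. Wolbachia, by contrast, is well established to protect strongly against Drosophila C virus, and a doubling is plausible. Ordinary ageing should contribute little, since healthy males at 18°C live far beyond 16 days. Mitochondria could matter when ranking variants with nearly equal survival, where tetracycline-cured, recovered versions of each line would help, but they are an unlikely explanation for an eight-day gap.

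I would therefore report that this variant doubled median survival after challenge, from 8 to 16 days, an extension of 8 days or 100% relative to Wolbachia-free isogenic controls. I would specify males, the viral dose, the rearing temperature and the 18°C assay temperature. This is a ratio of median survival times, so any hazard ratio should be estimated separately from the full survival curves.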